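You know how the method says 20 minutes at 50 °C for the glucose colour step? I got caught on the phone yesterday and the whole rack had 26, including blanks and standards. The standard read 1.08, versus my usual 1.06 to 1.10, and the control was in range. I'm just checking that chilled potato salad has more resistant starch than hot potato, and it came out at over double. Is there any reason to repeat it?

No, there's no reason to repeat it. The usual glucose oxidase and peroxidase colour step is an endpoint reaction, so it is essentially complete by 20 minutes, and the colour changes very little in another six. Your blanks and standards had the same time as the samples, the standard read right in the middle of its usual range, and the control passed.

The result also makes sense. Cooked potato starch partly recrystallises on chilling and becomes harder to digest, so a doubling is quite believable. Note the 26 minutes in your lab book and use the numbers as they are.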